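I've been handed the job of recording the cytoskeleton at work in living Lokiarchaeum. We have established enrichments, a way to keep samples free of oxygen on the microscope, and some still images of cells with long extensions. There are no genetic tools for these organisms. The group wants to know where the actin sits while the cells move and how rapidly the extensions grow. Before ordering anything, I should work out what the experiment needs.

Normally I'd buy whichever probe best follows rapid turnover in eukaryotes, but that reputation doesn't carry over to these archaea. It would lead me to FastAct_X, which, like SiR-actin, hardly shows up in Ca. L. ossiferum. The one that labels bodies and active protrusions is the original SPY650-FastAct. Different affinity for their actin seems plausible, although I can't exclude uptake.

I'll put it straight into culture at 1:1,000 and allow a minimum of three hours in a sealed, anoxic, uncoated chamber. Those are workable conditions, not necessarily the best, but I have no grounds for borrowing a shorter mammalian incubation. Then I'll image at 640 nm.

Can those movies answer the speed question too? No, because I should expect the dye to take away about half the growth rate. Nor can I simply double my answer, as that factor is shaky. I need dye-free cells from the same bottle, filmed by phase contrast. Their body-aligned kymographs will give native length change per minute, and dividing stained speed by unstained speed will show how much I've disturbed things.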